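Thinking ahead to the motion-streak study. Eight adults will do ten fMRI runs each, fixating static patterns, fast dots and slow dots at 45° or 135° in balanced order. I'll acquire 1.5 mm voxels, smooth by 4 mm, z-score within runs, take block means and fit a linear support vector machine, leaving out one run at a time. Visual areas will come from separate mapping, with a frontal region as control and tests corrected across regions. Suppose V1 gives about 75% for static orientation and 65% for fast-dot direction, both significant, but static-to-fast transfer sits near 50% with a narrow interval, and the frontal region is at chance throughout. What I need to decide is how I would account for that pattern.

Everything rests on one classifier, so could the failed transfer be peculiar to the support vector machine? That is unlikely. It already reads both stimulus types in held-out runs, and with balanced classes and block means, other regularised linear methods usually find similar boundaries. They might shift accuracy by a few points, but would hardly erase 75% or 65%, or uncover strong transfer. The frontal null also argues against a general pipeline bias.

I would report that V1 carries both static orientation and fast-dot direction, but that the pattern separating orientations does not generalise to motion. This gives no support for a shared streak code at this voxel scale, although it cannot exclude one in individual neurons.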